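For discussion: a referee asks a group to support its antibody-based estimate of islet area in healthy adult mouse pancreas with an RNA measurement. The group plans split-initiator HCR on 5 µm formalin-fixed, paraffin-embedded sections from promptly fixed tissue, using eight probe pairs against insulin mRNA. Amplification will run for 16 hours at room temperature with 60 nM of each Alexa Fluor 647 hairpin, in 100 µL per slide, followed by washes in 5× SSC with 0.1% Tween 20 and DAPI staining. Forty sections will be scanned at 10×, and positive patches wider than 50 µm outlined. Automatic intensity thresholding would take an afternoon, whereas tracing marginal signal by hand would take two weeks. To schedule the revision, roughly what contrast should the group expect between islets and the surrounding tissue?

My first hesitation is that eight probe pairs is a small set, and formalin fixation and paraffin processing leave only part of the RNA accessible. That would matter for a scarce transcript. Insulin, however, is among the most abundant messages in any mammalian cell, typically tens of thousands of copies or more per beta cell. Even a 5 µm slice with substantial losses should retain plenty of targets, each able to grow fluorescent polymers.

Pancreas is rich in RNase, so I also wonder about degradation. But this tissue was fixed promptly, and short probe sites tolerate some fragmentation. Could such an abundant target use up the hairpins? Each slide receives 6 pmol of each, and islets typically occupy only one or two percent of the tissue. Any local depletion over 16 hours would occur because a great deal of dye had already been deposited. That might compress brightness differences among islets, but the measurement here is area.

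Against that signal I have to set acinar and red cell autofluorescence. Both are much weaker in the far red than in the green, split initiators suppress amplification from stray probes, and the washes are standard. Scanning at 10× would be poor for single molecules, but these are patches over 50 µm wide filled with labelled cytoplasm. Their edges should also be distinct, because healthy mouse islets have a compact core of beta cells. The thin mantle of other endocrine cells will be unlabelled, as it would be with an insulin antibody, which does not make the core harder to find.

I therefore expect very bright islets on nearly dark exocrine tissue, roughly tenfold above background or better, and plausibly several tens of times. I am highly confident of the clean separation, though the exact ratio depends on the scanner. The group should schedule the afternoon of automatic thresholding.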